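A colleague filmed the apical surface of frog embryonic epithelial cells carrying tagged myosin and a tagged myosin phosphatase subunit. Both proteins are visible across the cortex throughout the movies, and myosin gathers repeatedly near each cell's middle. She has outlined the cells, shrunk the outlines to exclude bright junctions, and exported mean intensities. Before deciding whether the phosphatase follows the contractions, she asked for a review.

Correlating those exported means is the natural first move, but it could miss a real rhythm. In fly follicle cells, phosphatase shifts toward the myosin patch while its basal total barely changes. A broad outline adds the patch's gain to the surrounding loss. Shrinking it helps little: if a patch occupying a quarter of the surface draws evenly on the rest, a mask covering three quarters retains about a tenth of the amplitude.

Frog cells may differ, so she should measure at both scales. After registering each cell on its centroid, she should average myosin over time and fit a small square inside the brightest medial patch's half-maximum contour, clear of junctions. Only myosin should guide placement, and the square should stay fixed relative to the cell.

She can then extract both channels from the square and the full outline, correct bleaching, normalize to the means, and correlate myosin(t) with phosphatase(t + τ). A peak at positive τ means phosphatase trails. Local pulses with a steady total suggest redistribution, provided an inert fluorophore does not pulse too.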